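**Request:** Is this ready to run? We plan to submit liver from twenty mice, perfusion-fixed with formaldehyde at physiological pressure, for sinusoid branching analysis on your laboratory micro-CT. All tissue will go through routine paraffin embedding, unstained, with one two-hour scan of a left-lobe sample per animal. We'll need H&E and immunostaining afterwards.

**Reply:** People generally worry about collapsed vessels, which your controlled perfusion should prevent. However, those open spaces will then be packed with a solid, and X-rays struggle to outline anything against a background of comparable density. This probably underlies the trouble that human liver can give in wax. Mouse liver may share it, in which case faint branches would go uncounted in every animal.

Success varies from lab to lab, so please hold the batch while we try one narrow paraffin core. We'll use a long scan, correct drift, run phase retrieval and check the branches against sections from that core.

If too many are missing, we'll test freeze-drying on unstained fixed tissue: acetic acid, buffered saline and ultrapure water washes, ethanol, snap-freezing, then lyophilisation. This can make human sinusoids clear and still allow embedding, H&E and immunostaining after the scan. Evidence is sparse, and although architecture mostly holds, volume can fall to around 30%. Send two adjacent spare pieces in fixative, so that we can measure shrinkage in one and keep the other as a conventional control for structure and antibodies.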